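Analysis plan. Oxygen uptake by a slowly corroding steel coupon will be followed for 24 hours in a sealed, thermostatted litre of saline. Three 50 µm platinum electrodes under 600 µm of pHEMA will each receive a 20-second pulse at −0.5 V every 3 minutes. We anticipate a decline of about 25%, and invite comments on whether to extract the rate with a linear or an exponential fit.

Review. Oxygen consumption by the electrodes is no concern, with nanoampere currents in a litre of liquid.

Both fits, however, assume that a sensor is the same after 480 interrogations as before them. When each observation slightly alters the observing device, the error accumulates smoothly, and a regression absorbs it into the rate.

Here, repeated pulsing increases the current, for reasons still uncertain. A first estimate of 0.1% per pulse gives nearly 50% at steady air saturation. That could hide most or all of the anticipated decline and make the steel appear inert.

Please settle the pulse allowance before the model, since waiting for oxygen to replenish won't prevent this gain. A 3% tolerance permits about 30 pulses, so hourly readings fit. Confirm the drift with at least three sensors in coupon-free, air-saturated saline for the full day. Then fit the hourly values from each electrode separately, and choose the model from the residuals.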